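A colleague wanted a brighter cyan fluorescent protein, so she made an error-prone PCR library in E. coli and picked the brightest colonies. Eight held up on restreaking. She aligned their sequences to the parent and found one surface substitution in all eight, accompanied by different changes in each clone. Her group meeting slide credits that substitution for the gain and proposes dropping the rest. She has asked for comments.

The slide needs one more comparison, which is with clones that nobody picked for brightness. An alignment to the parent shows what changed, but it does not show what the screen enriched. A small subpopulation of the template can take over during amplification or cloning, and its descendants then differ at other sites just as these do. At a starting frequency of 90%, a neutral change would appear in all eight with probability 0.9^8, or about 43%.

She should spread the saved library on plates that select only for the plasmid, pick about four colonies at random without viewing their fluorescence, and sequence them. Reading the bulk template again would not reveal the library's composition.

If the surface substitution turns up in those colonies, it is probably background, and the changes she planned to drop become the main candidates. If it does not, it is unlikely to have dominated, although four clones cannot show that it was rare. Either way, she should build it and the other candidates singly in a verified parent and compare brightness in fresh cells. For now, the slide should list its effect as unknown.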